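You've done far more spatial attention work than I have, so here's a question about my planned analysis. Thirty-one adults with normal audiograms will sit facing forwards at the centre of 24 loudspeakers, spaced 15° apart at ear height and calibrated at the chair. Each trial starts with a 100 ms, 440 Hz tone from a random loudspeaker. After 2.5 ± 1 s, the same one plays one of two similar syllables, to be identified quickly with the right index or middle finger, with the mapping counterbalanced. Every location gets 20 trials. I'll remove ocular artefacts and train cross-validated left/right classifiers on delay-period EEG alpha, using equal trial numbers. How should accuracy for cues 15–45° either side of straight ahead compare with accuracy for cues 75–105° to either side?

Attending to one side typically lowers parieto-occipital alpha over the opposite hemisphere relative to the same side. This holds for sounds as well as visual targets, and the imbalance tends to grow as attention moves away from the midline. Each comparison here has three loudspeakers per side, giving 60 trials per class before rejection, so neither classifier has more data.

One concern is that some positions are easier to hear or respond to. To produce the decoding, that difference would need to separate left from right during the delay. Levels are calibrated at the chair, hearing is normal, and both comparisons are mirror symmetric, so general difficulty should be similar for the two classes. The same hand always responds, and the correct finger is unknown until the syllable arrives, leaving little scope for side-specific motor preparation.

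A 440 Hz tone also allows front/back confusions, and localisation is coarser at the sides. However, these errors preserve the side. Even 15° gives an interaural delay of roughly 130 microseconds or more, well above threshold. Room reflections might blur some near-midline cues, but are unlikely to reverse the ordering.

Lateral cues could also produce larger sensory responses and gaze shifts. The response to a 100 ms tone should largely fade within about half a second, whereas the delay lasts at least 1.5 seconds. Artefact removal handles most ocular voltage, although neural activity related to gaze can remain as part of orienting. This limits a claim of purely covert attention without changing the prediction.

Accuracy should therefore be higher for cues at 75–105° than at 15–45°, with the frontal set probably closer to chance but still above it at group level. The advantage is likely to be modest, as a rough estimate a few percentage points, and not present in every listener. A window from about 0.5 to 1.5 seconds after the cue would test it while avoiding the earliest syllables.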